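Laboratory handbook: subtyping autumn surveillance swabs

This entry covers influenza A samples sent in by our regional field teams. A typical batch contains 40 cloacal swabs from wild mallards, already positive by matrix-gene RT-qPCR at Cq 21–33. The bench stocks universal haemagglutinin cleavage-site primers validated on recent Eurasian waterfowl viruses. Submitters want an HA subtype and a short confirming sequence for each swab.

1. Confirm the host. Avian-validated primers can fit poorly to lineages established in other hosts, notably European pigs. Mallard viruses are what this pair was validated on, so no lineage-specific pool is needed.
2. Run the standard universal RT-PCR, including positive and negative controls to reveal reaction failure or contamination.
3. Purify and sequence the products, then compare them with avian references, because a band alone cannot establish subtype.
4. Re-extract weak samples that fail, since scarce template is the likeliest cause. Review primer fit if strong samples fail while another segment amplifies.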